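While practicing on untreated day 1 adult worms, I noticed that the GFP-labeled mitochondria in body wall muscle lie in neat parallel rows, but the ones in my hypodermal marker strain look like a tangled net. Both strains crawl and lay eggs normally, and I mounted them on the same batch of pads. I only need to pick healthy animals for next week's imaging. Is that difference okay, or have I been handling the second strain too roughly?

That difference is normal, and it doesn't suggest rough handling. Muscle mitochondria line up along the myofilament lattice, which gives you parallel rows, while hypodermal mitochondria form a branched, irregular network. A tangled net of connected tubules is what a healthy hypodermis should look like.

For next week, pick well-fed animals from uncrowded, clean plates that move normally and have no protruding vulva or internally hatched larvae. The easiest way to match ages is to move L4s to a fresh plate about 24 hours before imaging and keep them at 20°C. Choose them by stage and general health rather than by mitochondrial appearance, so you don't bias the results.

Real mounting damage shows up as tubules breaking into beads or swelling into round blobs, often worsening as the slide sits. To avoid it, use fresh pads, lower the coverslip gently, and image within about 15 to 20 minutes. Levamisole or polystyrene beads are better than sodium azide for immobilization, because azide inhibits respiration and can fragment mitochondria.

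Save a few of your practice images as a healthy reference for each strain, and compare each tissue only with its own controls, in the same body region.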